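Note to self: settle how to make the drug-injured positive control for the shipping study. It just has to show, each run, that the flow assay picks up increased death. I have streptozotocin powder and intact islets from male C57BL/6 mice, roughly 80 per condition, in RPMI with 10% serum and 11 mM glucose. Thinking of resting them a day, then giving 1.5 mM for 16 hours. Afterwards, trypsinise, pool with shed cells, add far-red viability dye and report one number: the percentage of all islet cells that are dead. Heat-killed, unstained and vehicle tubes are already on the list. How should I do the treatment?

The control only has to give clearly more dead cells than vehicle, so what could shrink that gap? Streptozotocin enters through GLUT2 and mainly kills beta cells, which would matter if they were a small minority. In mouse islets they make up roughly three quarters of the cells, so substantial beta-cell death will show in the overall percentage even if the other cell types survive.

Does the medium get in the way? Glucose at 11 mM may modify sensitivity, but GLUT2 is a low-affinity, high-capacity transporter, and that concentration should not shut the drug out. I see no need for glucose starvation or serum withdrawal, either of which could raise death in the vehicle group. A dose of 1.5 mM is reasonable for mouse islets, and the day of rest lets isolation damage subside.

Will the dead cells reach the cytometer? Sixteen hours gives injured cells time to lose membrane integrity, and some will detach or fragment. Pooling the shed cells addresses the main loss. Trypsin may destroy some dead cells and injure some live ones, so the percentage will be imperfect, but vehicle islets undergo the same handling and only an increase is required. Eighty islets should supply ample events, and the heat-killed tube will separate a staining failure from a treatment failure.

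That leaves the drug itself. Streptozotocin decomposes in neutral, warm medium, so the effective exposure is weighted towards the start of the incubation. That is acceptable, because the damage is done early and death follows. The real risk to consistency is letting it decompose before it meets the islets, as it would in a stored solution or medium made up in advance.

Keep the planned rest, dose and duration, and dissolve the powder immediately before each treatment. Make a 150 mM stock, about 40 mg/mL, in cold citrate buffer at pH 4.5, and dilute it straight away 1:100 into the islets' usual medium, giving the vehicle group the same volume of buffer. Leave for 16 hours, then harvest as planned.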